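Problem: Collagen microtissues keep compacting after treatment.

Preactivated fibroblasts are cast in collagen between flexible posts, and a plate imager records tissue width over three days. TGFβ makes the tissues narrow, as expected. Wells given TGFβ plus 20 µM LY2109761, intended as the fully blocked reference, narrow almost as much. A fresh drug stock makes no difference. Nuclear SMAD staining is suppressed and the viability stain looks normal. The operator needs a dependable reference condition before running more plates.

Likely cause: The concentration may be too high. LY2109761 can inhibit remodeling around 2 µM but activate ERK and promote remodeling at 20 µM, even with no TGFβ added. SMAD suppression and survival look the same at both doses, so the reference must be chosen by measuring compaction itself.

Take the following steps, giving priority to steps 2 and 3.

1. Confirm that preactivated tissues compact clearly more with TGFβ than without it. Activation markers can linger even when strong remodeling needs continued stimulation.

2. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, applied 90 minutes before TGFβ. Match DMSO in all wells at 0.2% or less. If space is short, try about 2 and 5 µM. Do not treat 10 µM as safe, because the turning point is uncertain.

3. Run the drug without TGFβ, always including the top dose. Compaction beyond that with vehicle means the compound is stimulating the tissues.

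4. Calculate inhibition as (T − D)/(T − C), using the loss of width with TGFβ (T), TGFβ plus drug (D) and vehicle alone (C). View the individual points first, because the imager's sigmoid fit can conceal a U-shaped response.

5. Measure SMAD activity, cell death and the ratio of phospho-ERK to total ERK. Adopt the lowest dose that shuts off SMAD and reduces compaction without increasing ERK activity or death.

6. If compaction persists at a high dose, lower the dose first. Then check whether a nontoxic amount of the MEK inhibitor PD0325901 removes the high-dose effect. This cannot replace steps 2 and 3, because MEK or ROCK blockade also stops remodeling caused by TGFβ.

Limits: These doses rest on limited work with dermal fibroblast clusters. Retitrate for your posts, cells and feeding schedule. The ERK evidence comes from 2D culture, the presumed off-target action is unidentified, and MEK activity appears necessary but may not be sufficient.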